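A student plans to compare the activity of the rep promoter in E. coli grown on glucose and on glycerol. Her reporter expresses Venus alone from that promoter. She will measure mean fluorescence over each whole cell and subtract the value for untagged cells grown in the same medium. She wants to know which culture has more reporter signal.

When do untagged cells make a misleading baseline?

They mislead when foci are taken as evidence of fork binding, because unfused Venus can itself give fork-like spots in growing E. coli. Results differ between labs, so such work needs a local check with a fluorophore-only strain.

Does that affect this student?

It does not. Free Venus is her intended signal, and she scores no foci. Its light counts wherever it sits in the cell.

What should she do?

She should subtract the matching untagged mean to remove autofluorescence, then compare the cultures as planned.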